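A protein altered to lose one ability often loses another, and the first gets all the blame. Swapping a particular serine of phospholipase D1 for alanine prevents its phosphorylation, but reportedly also silences the resting enzyme, for reasons unknown. Its failure to respond then says little about phosphorylation. Glutamine, which spares resting activity, gives a fair test.

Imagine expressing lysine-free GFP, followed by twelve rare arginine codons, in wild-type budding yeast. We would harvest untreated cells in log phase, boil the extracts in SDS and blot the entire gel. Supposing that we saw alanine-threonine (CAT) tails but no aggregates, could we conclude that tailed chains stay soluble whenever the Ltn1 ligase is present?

The inference rests on a mutant being normal in every respect but one, and shared residues often make that untrue. Ubiquitylation is the modification being blocked here, and the carrier's abundance is the baseline that nobody has measured. If it has dropped, aggregation will be underestimated and Ltn1 will receive undeserved credit.

The conclusion would indeed be wrong. Lysine-free GFP accumulates poorly, possibly because it misfolds and is degraded, and this reporter's tails come without detectable aggregates in plain extracts. The Protein A ZZ domain tolerates losing its lysines and, stalled on ribozyme-cleaved mRNA, aggregates conspicuously despite Ltn1. Use that design intact, since carrier and stall may both matter. Verify that stop-codon controls with and without lysines give comparable bands, and that deleting RQC2 removes both the tail and aggregate smears.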